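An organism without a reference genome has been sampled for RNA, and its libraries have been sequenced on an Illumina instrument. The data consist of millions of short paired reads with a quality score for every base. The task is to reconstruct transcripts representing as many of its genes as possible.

Sequencing introduces miscalls and adapters, which create false branches in assembly graphs. Removing them sacrifices coverage, so trimming should follow the assembler's tolerance. Light trimming slightly benefits Trinity and Trans-ABySS, yet can halve SOAPdenovo-Trans's BUSCO recovery at k = 25, probably through those branches. Hence, for SOAPdenovo-Trans, apply Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, accepting the loss of about a quarter of the reads. Thus supplied, it can match or beat Trinity's completeness at k = 21 or with multiple k-mers. Rankings vary, so compare them on your data.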